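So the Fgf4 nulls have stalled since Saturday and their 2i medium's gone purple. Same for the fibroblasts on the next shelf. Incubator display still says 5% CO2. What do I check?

Suspect low CO2 despite the display, as purple medium in both cultures means it's alkaline. Move the cells to another incubator now, with fresh, equilibrated medium.

1. Check the cylinder pressure, valves, tubing and any changeover unit, then the door seal.
2. Measure chamber CO2 with a Fyrite or independent meter. Without one, put a dish of medium in each incubator for a few hours. Purple only in yours confirms the fault.
3. If gas is arriving but CO2 is low, refill the water pan, let it equilibrate and recalibrate, since humidity affects some sensors. Check temperature too, and book service if it won't hold.
4. If CO2 really is 5%, check for sealed flask caps or a shared medium error.

Thaw fresh nulls if they haven't recovered within two or three days, or are destined for important experiments.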